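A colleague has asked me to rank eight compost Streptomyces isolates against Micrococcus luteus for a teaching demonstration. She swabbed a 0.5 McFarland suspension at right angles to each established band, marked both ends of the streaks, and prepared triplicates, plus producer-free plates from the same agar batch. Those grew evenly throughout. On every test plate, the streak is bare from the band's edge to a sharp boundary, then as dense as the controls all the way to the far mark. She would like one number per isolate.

The usual number is the width of the clear gap, so I should consider whether it would miss anything. It misleads when an indicator grows near the producer but is thinned or absent farther out. The ruler then stops at the first growth and leaves the distant inhibition uncounted, sometimes giving an active isolate a zero.

These plates each have a single clear zone that starts at the producer, followed by normal growth to the end mark. All the visible inhibition lies inside the gap, and the even controls give me no reason to blame the swabbing. The ordinary measurement is adequate, and I'll go ahead with it.

1. I'll set each closed plate against a dark background and record its isolate and replicate labels.

2. I'll lay a ruler along the middle of the Micrococcus streak, with zero at the edge of the Streptomyces band. Starting from the band's center would wrongly add some of its width to the score.

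3. I'll read the distance to the boundary where growth begins, to the nearest millimeter. The inhibited length is end distance minus start distance, and because the start is zero here, that reading is the answer.

4. I'll add the three readings for each isolate and divide by three, writing the smallest and largest beside the mean.

5. I'll sort the isolates from the widest mean gap to the narrowest. Where neighbors differ by less than the scatter among their replicates, I'll describe them as roughly tied.

6. I'll send her the table with the medium, indicator and incubation conditions. The ranking describes inhibition under those conditions, since gap width depends on how much compound is made and how well it diffuses, as well as on its activity.

She can then choose an isolate with a wide, consistent gap for the demonstration.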